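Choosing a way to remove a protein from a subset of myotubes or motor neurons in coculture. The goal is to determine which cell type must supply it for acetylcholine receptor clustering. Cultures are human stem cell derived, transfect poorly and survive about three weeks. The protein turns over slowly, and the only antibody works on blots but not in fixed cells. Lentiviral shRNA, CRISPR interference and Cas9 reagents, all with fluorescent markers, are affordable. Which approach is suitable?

I would use lentiviral CRISPR interference, transducing each cell type separately before combining them. It usually gives fairly uniform repression, so a blot of the marked population tells you something about individual fluorescent cells. That matters when you cannot stain for the protein.

1. Introduce dCas9-KRAB and guides into myoblasts and motor neuron progenitors, or into the stem cells. Starting early lets division dilute the existing protein, which might otherwise outlast your three weeks.
2. Test three or four guides near the transcription start site, then keep the best two and a nontargeting control. Use an EF1α or CAG promoter for dCas9-KRAB and link its marker directly, since silencing during differentiation is common.
3. Sort or select the myoblasts to near purity before fusion. Myotubes share cytoplasm, so a fluorescent fiber can contain unmodified nuclei that still supply the protein.
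4. Blot differentiated monocultures at the ages corresponding to the start and end of coculture, aiming for at least 80 to 90% loss. Measuring RNA alone would miss lingering protein.
5. Compare depletion in neurons, muscle, both and neither. Score α-bungarotoxin clusters at nerve contacts, blind, across at least three differentiations, and check fusion and axon growth. Confirm any effect by cDNA rescue.

I would deplete a whole cell type first, because neighbors can mask the loss of a secreted protein. For a mosaic follow-up, mix marked neurons with controls, or fuse the myoblast populations separately.

Cas9 knockout is better if residual protein is sufficient for clustering, repression fades or the gene shares its promoter region with a neighbor. Use sequenced, blot-verified stem cell clones, which take a few months, because fluorescent cells in an edited pool carry a mixture of null and functional alleles. Choose shRNA if you can only infect differentiated cells and the large CRISPR vectors give poor titers, but use two hairpins and expect slow, partial depletion.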